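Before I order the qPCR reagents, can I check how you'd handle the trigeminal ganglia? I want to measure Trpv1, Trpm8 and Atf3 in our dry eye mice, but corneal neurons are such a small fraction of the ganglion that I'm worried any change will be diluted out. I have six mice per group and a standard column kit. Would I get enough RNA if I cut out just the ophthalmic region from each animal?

Yes, the ophthalmic region should give you enough for three targets plus reference genes without pooling mice. Expect roughly a few hundred nanograms per animal, depending on the cut. Combine left and right if both eyes are dry, or use only the affected side if the model is unilateral. Try one or two spare mice first to confirm the yield.

Corneal neurons lie in the anteromedial part of the ganglion. The boundary with the maxillary region is indistinct, so take the same anteromedial third each time, ideally cutting while the ganglion is still in the skull base and easy to orient. Freeze it immediately on dry ice.

Homogenize thoroughly, include on-column DNase, and elute in 30 µL, passing the eluate through twice. If the pilot yield is poor, lyse in TRIzol and put the aqueous phase, mixed with ethanol, onto a micro column, which deals with the myelin and concentrates the RNA. Quantify by Qubit if you can, reverse transcribe the same amount from each mouse (100 ng is fine), and use about 2 to 5 ng equivalent per well. Normalize to two reference genes, such as Hprt and Ppia, after checking that they're stable.

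Dilution remains the bigger risk, because corneal neurons are a minority even in that piece. Atf3 has the best chance of showing a change, since it starts very low. Trpv1 and Trpm8 are expressed in many neighboring neurons, so a flat result with six mice won't exclude a corneal effect. If your model is surgical, use sham-operated controls, as the incision alone can induce Atf3.

If the two channels are your main question, I'd choose retrograde labeling from the cornea with FluoroGold, followed by RNAscope, to measure them in identified neurons. Label both groups identically and assess Atf3 in unlabeled animals, since the labeling itself can injure terminals.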